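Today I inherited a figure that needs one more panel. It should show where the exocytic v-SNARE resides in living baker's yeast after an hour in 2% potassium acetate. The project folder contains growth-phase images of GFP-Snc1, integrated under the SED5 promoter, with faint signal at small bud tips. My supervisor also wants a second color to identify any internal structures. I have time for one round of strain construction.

I should spend that time tagging Snc2 the same way. The paralogs are not interchangeable here: starvation leaves weakly expressed Snc1 without foci in nearly all cells, while Snc2 lights up the reorganized trans-Golgi network. The inherited strain alone would give a misleadingly empty panel.

For red, I will choose Drs2-3xmCherry, because it is anchored through the bilayer and peripheral Golgi markers can fall off in starved cells. Support comes from a single genetic background, so I will image both paralogs side by side and verify that Snc2 foci contain Drs2.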